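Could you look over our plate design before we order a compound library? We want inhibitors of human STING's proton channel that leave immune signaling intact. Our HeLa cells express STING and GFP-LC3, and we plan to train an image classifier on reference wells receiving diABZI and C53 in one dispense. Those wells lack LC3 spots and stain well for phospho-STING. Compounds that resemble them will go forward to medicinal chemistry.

Rebuild the reference wells before training. Co-dispensed C53 can stall STING in pre-Golgi puncta where TBK1 still phosphorylates it. That alone could eliminate LC3 spots, so your classifier might learn to select transport blockers.

Run a half-hourly diABZI time course with Golgin97 staining. Dispense C53 separately when the Golgi's share of STING is highest and LC3 is still diffuse, then read at two hours. Accept this reference only after confocal imaging shows STING reaching the Golgi and moving on. Stalling is inconsistently reported, so inspect your single-dispense wells for it too.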